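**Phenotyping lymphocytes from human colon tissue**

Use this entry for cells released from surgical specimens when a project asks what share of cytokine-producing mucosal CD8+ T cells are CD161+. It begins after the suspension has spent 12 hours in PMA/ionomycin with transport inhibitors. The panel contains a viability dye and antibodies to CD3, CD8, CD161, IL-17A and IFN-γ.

Strongly stimulated T cells lose surface CD161, apparently by internalizing it, but some signal is recoverable after permeabilization.

1. Stain only viability, CD3 and CD8 first, because surface CD161 staining would miss positive cells.
2. Fix and permeabilize with Foxp3 buffers, which preserve detection by clone DX12. Block Fc receptors to limit background.
3. Add DX12 with the cytokine antibodies for 30 minutes at 4°C in permeabilization buffer, so it reaches internal CD161 too.
4. Initially, compare both staining orders on resting and stimulated cells, because evidence is limited and recovery in colon cells needs confirming.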